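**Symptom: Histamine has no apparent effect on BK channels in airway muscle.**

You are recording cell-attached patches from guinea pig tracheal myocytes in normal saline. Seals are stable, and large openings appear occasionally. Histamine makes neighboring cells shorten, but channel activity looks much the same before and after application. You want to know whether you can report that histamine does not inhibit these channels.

**Cause:** Such records can arise when an agonist inhibits BK channels while releasing calcium that activates them. The effects offset each other, and a nearly silent baseline leaves little room for a decrease.

**Fix:** Raise calcium before histamine arrives.

1. Keep 1.8 mM CaCl2 in the bath and apply 1 µM ionomycin.
2. Record the plateau for three to five minutes, or longer until consecutive stretches agree.
3. Add histamine with ionomycin still present.
4. Measure NPo, the time-averaged number of open channels, and calculate inhibition as 1 − NPo(histamine plus ionomycin)/NPo(ionomycin).

This supplies openings to suppress and preempts histamine's calcium rise. Avoid chelators and store depletion, which might disable calcium-dependent enzymes that carry the inhibitory signal.

**Checks:** Support for this approach is limited to angiotensin II in renal arteriolar muscle, so validate it in your cells. Use imaging to verify that histamine adds no calcium rise, run ionomycin with vehicle to measure rundown, and watch unitary amplitude for voltage drift. Report any effect as inhibition under imposed high calcium, with its physiological size unknown.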